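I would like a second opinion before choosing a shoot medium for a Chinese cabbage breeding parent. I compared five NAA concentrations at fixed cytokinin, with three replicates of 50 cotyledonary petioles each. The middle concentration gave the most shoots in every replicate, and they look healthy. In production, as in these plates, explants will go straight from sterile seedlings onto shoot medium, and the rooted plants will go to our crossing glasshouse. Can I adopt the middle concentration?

Yes, adopt it. The thing to check is whether the tissue you optimised on matches the tissue you will use. A mismatch arises when a medium is chosen on clean explants and then used after Agrobacterium inoculation. Infection cuts regeneration and moves the best NAA concentration higher. That situation calls for retuning on infected explants and germinating the donors on 50 µM tenoxicam.

Your petioles pass directly from sterile seedlings to shoot medium, so there is no infection to compensate for. Your plates already represent production conditions, and you have no reason to add the drug or raise the auxin.

Calculate total shoots divided by explants for each replicate, and use the mean and spread to plan the batch. The winning concentration has poorer ones on both sides, so your range was wide enough. Keep cytokinin, seedling age, plate density and lighting as they were. Confirm that a sample of shoots roots and survives potting, then divide your target number of plants by the surviving plants per explant to find how many petioles to cut.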